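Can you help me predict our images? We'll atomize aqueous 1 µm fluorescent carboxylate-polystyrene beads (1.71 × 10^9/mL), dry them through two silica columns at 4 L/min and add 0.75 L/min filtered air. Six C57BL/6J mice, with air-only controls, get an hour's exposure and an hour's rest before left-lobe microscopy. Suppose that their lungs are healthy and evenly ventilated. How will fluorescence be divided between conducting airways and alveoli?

If I imagine these images misleading me while the air-only mice look perfectly clean, I look first at what the animals actually inhaled. Those controls establish background fluorescence but cannot see bead clumping. Aggregates several micrometres across would lodge in the nose and at airway branches, making healthy lungs seem poorly penetrated.

Could atomizing produce them? At 1.71 × 10^9 beads/mL, a 2 µm droplet holds roughly 0.007 beads on average, and a 5 µm droplet roughly 0.1. Most droplets are therefore empty, and most occupied ones dry to a single bead. Carboxylate charge also helps keep the aqueous stock dispersed. Even assuming a generous 0.2 mL/min of liquid output into 4.75 L/min, I get roughly 10^5 beads per cubic centimetre at most, where coagulation takes hours compared with a likely residence time of minutes. The occasional doublet behaves like a particle of only about 1.2 µm. Changing the answer would require most beads to travel in clusters of tens, which is unlikely here.

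The other step those controls cannot see is movement after deposition. Mucociliary transport will remove some airway beads during exposure and rest, whereas alveolar beads will stay, even if macrophages engulf them. The images will therefore somewhat understate initial airway deposition. That matters for measuring deposition fractions, but it only reinforces the expected pattern, because 1 µm particles that pass the nose readily reach the alveolar region.

I expect most fluorescence to be in the alveoli and alveolar ducts, as widely scattered, mostly single beads extending to the lobe's periphery. As a rough estimate, that could be three quarters or more of the retained signal. Conducting airways should hold a minority, with some local concentrations at bifurcations and terminal bronchioles that may look bright despite contributing little to the total. Air-only lungs should show autofluorescence without bead-like puncta.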